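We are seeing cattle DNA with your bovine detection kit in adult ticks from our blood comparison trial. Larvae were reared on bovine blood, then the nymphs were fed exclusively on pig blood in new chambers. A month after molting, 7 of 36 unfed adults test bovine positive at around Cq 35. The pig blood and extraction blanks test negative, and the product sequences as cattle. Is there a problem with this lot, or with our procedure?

Your results don't point to a faulty lot. My best bet is that you are detecting a trace of the larval blood meal. Most host DNA is lost during digestion and molting, but ticks digest blood inside their midgut cells, where remnants can persist through two molts, especially in recently molted adults like yours. Weak positives in a minority of ticks fit that pattern. The sequence confirms cattle DNA, while the negative blanks and pig blood argue against contaminated reagents or blood. Such carryover may not occur in every species or colony, so confirm it with the checks below.

The next possibility is bovine material on the outside of the ticks. Check whether the nymphal feeders used cattle hair, hair extract or feces from bovine-fed ticks as attachment stimulants, and whether forceps or holding vials were shared between groups. If so, switch to pig-derived stimulants and dedicated equipment. Less likely is transfer from strongly positive samples during extraction, which a few blanks can miss. See whether the seven were processed beside bovine-fed ticks, and extract the groups separately in future.

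To tell these apart, first rerun the seven extracts and several negatives in triplicate, expecting some dropout at Cq 35. Then split your remaining adults into two groups, ideally of 30 or more. Leave one untreated, and wash the other in 0.5 to 1% sodium hypochlorite for a minute, followed by three water rinses. Extract with a blank after every six to eight ticks, and test swabs of the membranes, stimulants and vials alongside. Positives that survive bleaching support larval carryover, while positive swabs and a loss of signal after washing point to surface contamination.

If that is inconclusive, rear a cohort on pig blood at both stages and handle it identically. Those adults should be negative, and if they aren't, send us the lot number and run files so we can help trace the source.

For the trial itself, run a pig assay on the same extracts and report both results, since a positive may not represent the most recent meal. An adult can show either host, both or neither, so cattle DNA without pig DNA does not by itself mean a feeding mix-up.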